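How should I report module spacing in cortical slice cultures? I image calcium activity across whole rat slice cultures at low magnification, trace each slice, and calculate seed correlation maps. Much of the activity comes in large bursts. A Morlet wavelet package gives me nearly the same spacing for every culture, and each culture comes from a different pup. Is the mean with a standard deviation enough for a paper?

Before reporting anything, paint each traced outline with a single correlation value and feed it to the package with your existing settings. This tells you what spacing a slice of that shape gets without modules. Large bursts can correlate the entire tissue, leaving its perimeter as the main feature available to fit, and similarly cut slices will then agree nicely.

If the package centers images by subtracting their mean, make the dummy a smooth, nonperiodic falloff with noise matched to yours. Pair each culture's average wavelength with its dummy's, run a paired test, and publish both along with the confidence interval of the difference. The effect has had little testing across preparations, so your own dummies are the best guide.

Call the number module spacing only if it separates from the dummies and you can see repeated patches without narrow filtering. A match leaves the question open, because bursts could conceal modules or the true period could coincide with the dummy value. Two-photon imaging can help, as strong correlations between cells both under 100 µm and 300–400 µm apart point to widespread coactivation.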